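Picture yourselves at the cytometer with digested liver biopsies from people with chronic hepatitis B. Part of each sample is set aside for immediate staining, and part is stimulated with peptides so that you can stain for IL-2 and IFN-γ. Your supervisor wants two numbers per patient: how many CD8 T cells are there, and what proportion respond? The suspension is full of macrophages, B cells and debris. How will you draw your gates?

Most of you would begin by throwing out everything CD14-positive. In liver, that throws out real T cells, which seem to collect CD14 through myeloid contact. Worse, these are among your best cytokine producers, and hepatitis B-specific cells can be overrepresented among them.

So give CD14 a detector to itself, and block Fc receptors. Work through lymphocyte scatter, tight singlets, viability, CD45, CD19 exclusion, CD3 and CD8. The macrophages are now gone. Look at CD14 last, using a fluorescence-minus-one control, and make sure the positives resemble single T cells in size and receptor staining. Report all CD8 cells and both subsets.

What would the dump have cost? Call the CD14-positive fraction f, its responding proportion p, and that of the remainder q. You lose f of your cells and understate the response by f times the quantity p minus q. And f may be tiny in one patient and nearly half in the next.

Not every lab finds many of these cells. Measure f yourselves, in the fresh portion, because culture can raise it.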